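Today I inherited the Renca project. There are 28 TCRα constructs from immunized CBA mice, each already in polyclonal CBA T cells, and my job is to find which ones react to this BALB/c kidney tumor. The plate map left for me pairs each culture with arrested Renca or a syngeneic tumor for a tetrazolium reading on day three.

This layout could miss something like half the killers, because T cells can destroy Renca without detectably multiplying. I'll add parallel wells of mitomycin-treated BALB/c splenocytes to match Renca's MHC, using CBA splenocytes for comparison. Beating background and control T cells on either spleen or tumor will move a chain forward. A 24-hour killing assay at 2:1 then settles it: Renca must die above control levels while the syngeneic tumor survives. Since "half" is a thinly supported guess, I'll tally what the spleen wells rescue and check a few rejects for killing.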